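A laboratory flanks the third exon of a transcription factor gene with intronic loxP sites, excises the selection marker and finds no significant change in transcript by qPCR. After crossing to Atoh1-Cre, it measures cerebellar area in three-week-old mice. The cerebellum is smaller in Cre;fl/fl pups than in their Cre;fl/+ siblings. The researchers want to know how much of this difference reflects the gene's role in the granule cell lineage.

Start from what each pup inherits. Let W be wild-type area, and assume that one working copy suffices. Let D be the area lost through the driver, H the loss from two unrecombined floxed copies throughout the body, and L the further loss from local deletion. If these effects add, the expected means are:

- fl/+ = W
- Cre;fl/+ = W − D
- fl/fl = W − H
- Cre;fl/fl = W − D − H − L

The measured difference equals H + L, and more pups of those two genotypes cannot separate the terms. Adding age-matched Cre-negative groups gives:

L = (fl/fl − Cre;fl/fl) − (fl/+ − Cre;fl/+).

H cannot be assumed to be zero. Introns can carry regulatory and RNA-processing signals, so even a marker-free insertion can almost abolish protein while a short qPCR target persists. Therefore, also stain adjacent sections of developing Cre-negative fl/fl cerebellum for RNA and protein. RNA without protein points to a defective allele.

A clear L supports a requirement in the recombined lineage, which a reporter should map. If H explains everything, the gene matters for cerebellar growth, but where it acts remains unknown.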